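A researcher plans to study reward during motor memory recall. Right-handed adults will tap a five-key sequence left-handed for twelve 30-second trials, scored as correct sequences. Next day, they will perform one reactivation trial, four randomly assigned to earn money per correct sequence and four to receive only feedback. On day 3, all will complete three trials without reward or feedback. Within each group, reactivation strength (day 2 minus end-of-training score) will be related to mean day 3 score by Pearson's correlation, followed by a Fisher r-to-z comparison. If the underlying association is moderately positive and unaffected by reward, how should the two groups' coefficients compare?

If reward has no effect, both groups share the same population correlation. Each estimate, however, rests on only four people, so one participant can reverse its sign. With a true correlation of 0.4 and roughly normal scores, a sample of four gives a negative coefficient about 30% of the time, and the two groups will have opposite signs about 40% of the time.

The Fisher comparison reflects this imprecision. Its approximate standard error is √(1/(4 − 3) + 1/(4 − 3)), or 1.41, so significance requires a difference of about 2.8 in z, equivalent to correlations near +0.88 and −0.88. It would therefore miss almost any realistic effect of reward. Even distinguishing 0.5 from zero with 80% power would take roughly 55 people per group.

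The two observed coefficients should not be expected to match. They will often differ widely by chance, possibly in sign, while the Fisher test will usually be nonsignificant. Neither outcome would tell the researcher whether reward matters without a much larger sample.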